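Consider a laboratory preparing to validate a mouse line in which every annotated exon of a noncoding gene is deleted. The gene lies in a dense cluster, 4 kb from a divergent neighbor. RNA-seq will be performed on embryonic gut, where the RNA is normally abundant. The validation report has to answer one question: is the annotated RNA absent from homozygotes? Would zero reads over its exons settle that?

Yes. Deletions in crowded regions require additional analysis when a change in a nearby gene is to be read as lost regulation. A mouse Hotair deletion, for instance, produces an extended transcript that reaches a divergent neighbor. Here, however, the claim concerns only the deleted RNA. Whatever transcription continues across the junction, it cannot contain exons that are no longer in the genome.

The usual procedure therefore applies. Genotype the embryos, and dissect the same region of gut from homozygotes and wild-type littermates at the same stage. Prepare the libraries together and sequence them to similar depth. Count uniquely mapped reads over the deleted exons, so that similar sequences elsewhere do not contribute false signal. Confirm that controls show the expected expression and that housekeeping genes are well covered in the mutants, which excludes a failed library as the reason for a zero.

With clear exon signal in controls and none in homozygotes, record that the line lacks the annotated RNA.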